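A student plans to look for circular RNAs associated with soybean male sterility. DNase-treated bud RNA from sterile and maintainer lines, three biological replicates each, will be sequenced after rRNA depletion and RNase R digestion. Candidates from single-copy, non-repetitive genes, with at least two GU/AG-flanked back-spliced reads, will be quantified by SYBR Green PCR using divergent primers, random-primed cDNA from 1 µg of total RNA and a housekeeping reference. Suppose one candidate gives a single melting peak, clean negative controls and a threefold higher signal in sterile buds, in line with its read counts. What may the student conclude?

Because the PCR uses total RNA, the primers will meet plenty of linear cDNA. On an ordinary linear transcript, however, divergent primers extend away from each other and cannot amplify exponentially. They would need duplicated exons, trans-splicing or mispriming. Single-copy, non-repetitive genes make duplication unlikely, DNase and clean controls argue against contaminating DNA, and one melting peak argues against mixed products. A linear impostor would also have to reproduce the difference seen after RNase R, which removes most linear RNA.

Reverse transcriptase does more than copy each template once. It can switch templates and create false junctions, but these tend to arise at short repeats and have little reason to coincide with GU/AG splice signals. It can also travel repeatedly around a circle, inflating the signal. That matters for absolute abundance, but the same circle should be inflated similarly in both lines, so it is unlikely to generate a threefold ratio.

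RNase R, for its part, can degrade some circles and enrich samples unevenly, and two reads are slender quantitative evidence. The PCR measurement nevertheless uses undigested RNA, with random primers that need no poly(A) tail, so it does not share that bias. Equally, the read counts do not depend on the housekeeping gene. Separate errors would have to agree in direction and approximate size to explain the result.

The student may conclude that the candidate is very probably a circular RNA about three times as abundant, relative to the reference, in sterile buds as in maintainer buds. Sanger sequencing of the product and a comparison of RNase R-treated and mock-treated RNA would complete its identification. This is an association with the sterile line, which does not show that the circle causes sterility. Measuring the linear host transcript would reveal whether the increase is specific to the circle or follows expression of the whole gene.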